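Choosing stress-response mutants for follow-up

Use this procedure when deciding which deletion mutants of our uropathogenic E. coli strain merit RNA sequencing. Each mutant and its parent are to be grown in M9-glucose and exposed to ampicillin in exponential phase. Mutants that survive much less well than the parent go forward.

1. Count by most probable number (MPN). LB agar misses roughly 98% of these survivors in at least one strain, and mutants might differ merely in plate recovery.
2. Wash samples taken before and after treatment. Serially dilute 50 µL into 450 µL of drug-free M9-glucose, in triplicate, so cells recover in liquid.
3. Limit evaporation and allow several hours plus about 28 doublings, so single cells produce turbidity.
4. Calculate survival using an MPN table. Because counts carry about fivefold error, advance only mutants with defects well beyond that.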